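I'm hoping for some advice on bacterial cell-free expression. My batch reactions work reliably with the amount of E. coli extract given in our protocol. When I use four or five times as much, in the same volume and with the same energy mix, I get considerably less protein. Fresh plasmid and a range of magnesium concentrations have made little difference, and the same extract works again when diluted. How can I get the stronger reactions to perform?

Your extract has probably outgrown the nucleoside triphosphate (NTP) level in your mix. More concentrated reactions peak at higher NTP concentrations, including ones that would inhibit your normal reaction.

Add NTPs from their own stock, with 1× giving 1 mM each ATP and GTP and 0.67 mM each CTP and UTP. Compare 1×, 2× and 3× in normal and strong reactions side by side, then optimize magnesium again. Doubling or tripling can win back much of the missing protein, though seldom more. These figures rest on limited testing, so repeat the comparison, especially if you use T7 transcription.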